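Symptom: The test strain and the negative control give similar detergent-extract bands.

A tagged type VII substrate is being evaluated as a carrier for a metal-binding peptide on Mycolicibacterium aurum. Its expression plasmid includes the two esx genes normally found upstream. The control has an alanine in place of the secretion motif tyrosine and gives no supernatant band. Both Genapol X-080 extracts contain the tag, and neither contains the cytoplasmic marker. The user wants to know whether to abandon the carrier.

Likely cause: The control may not be negative for this fraction. Release and detergent extractability can have different requirements, so a motif mutation can block the first and spare the second. Do not subtract its band or reject the carrier yet.

Remedy: Return to the original plasmid and delete the esx pair. Retain the promoter, along with the substrate's ribosome-binding site, coding region, intact motif and tag. Mutating the second conserved motif residue as well is an unproven fix.

Verification: Run whole cells, supernatant, extract and extracted pellet for the original and deletion strains. Probe for the tag, the lysis marker and an endogenous surface protein. A usable control makes clearly detectable substrate, although not necessarily extra, and shows none in extract or supernatant. Confirm display separately by staining intact cells.

If the band persists: Chromosomal esx copies may be compensating, export may not need the pair, or extraction may be nonspecific. Test a mutant of the responsible secretion system. The deletion has only limited support and needs validating for each carrier.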